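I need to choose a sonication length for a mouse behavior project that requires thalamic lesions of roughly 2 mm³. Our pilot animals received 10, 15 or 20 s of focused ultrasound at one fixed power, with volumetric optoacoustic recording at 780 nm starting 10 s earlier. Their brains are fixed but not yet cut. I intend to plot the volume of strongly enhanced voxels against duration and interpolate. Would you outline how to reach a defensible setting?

A curve built from strongly enhanced voxels could count warm, surviving tissue while omitting the destroyed center, and so give you the wrong duration. Heating increases the signal, but coagulation adds scattering that probably shades the core. Its signal peaks and sinks during the exposure, so a longer exposure can leave a weaker center. Rebuild the volumes from the time courses before choosing a dose.

First, express each voxel's signal S as (S − B)/B, using its baseline median B. Remove probable limited-view artifacts, which fall as soon as heating begins, but preserve voxels that rise first.

Next, average in concentric shells, initially 0.25–0.5 mm thick. Define r = √(x² + y² + (z/h)²) from the focus, where z follows the beam and h is axial focal width divided by lateral width. The innermost shell's downturn is the probable start of coagulation.

Then make the decisive classification. Fit A(1 − exp(−t/τ)) to each shell, stopping at that animal's switch-off so that cooling cannot imitate damage. A lesioned shell rises beyond noise, has its rise interrupted, and fits poorly, with R² < 0.95 as a first cutoff. Where breathing disturbs the traces, substitute a minimum derivative below −5% per second, although support for that rule is slim.

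Finally, calculate V = (4/3)πhr³ at both radii of the outermost lesioned shell. Plot these intervals against duration, and shortlist settings that outlast onset and bracket 2 mm³. The intervals may be too wide to separate neighboring settings, and the true edge can lie a shell farther out.

Because other groups have had mixed results, section your pilot brains to test the estimates and tune both thresholds before committing more animals. Confirm flat traces in unsonicated tissue, and look for vessels that could deform the ellipsoid. Your target is within the 1–2 cm that light can reach.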